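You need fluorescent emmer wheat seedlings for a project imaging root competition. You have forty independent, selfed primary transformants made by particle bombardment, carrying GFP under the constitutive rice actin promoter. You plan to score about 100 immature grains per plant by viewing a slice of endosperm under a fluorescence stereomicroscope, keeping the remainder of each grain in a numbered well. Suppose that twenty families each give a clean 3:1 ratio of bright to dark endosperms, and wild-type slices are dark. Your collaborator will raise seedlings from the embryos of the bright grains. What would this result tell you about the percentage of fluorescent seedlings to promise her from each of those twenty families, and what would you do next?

A clean 3:1 ratio suggests one segregating locus that expresses GFP in endosperm, and the dark wild-type slices dispose of autofluorescence. With 100 grains I can readily distinguish that from the 15:1 of two unlinked active loci, although silent insertions and linked copies remain invisible.

Could a bright endosperm sit beside an embryo lacking the gene? The egg and polar nuclei descend from one megaspore, and both sperm normally come from one pollen grain. Exceptions should be too rare to matter, and the numbered wells protect against mix-ups. So virtually every selected embryo should be a carrier, about a third of them homozygous.

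If my collaborator nevertheless found dark roots, what would I have taken on trust? It would be the word constitutive. I have scored a triploid, terminal tissue that contributes no cells to the seedling. Bombardment often leaves rearranged, multicopy inserts prone to silencing, and endosperm is less methylated than the embryo and regulates repeats differently. A locus could therefore shine in every carrier endosperm while shutting down in the embryo or growing root.

Does the clean ratio argue against that? It excludes erratic silencing in endosperm, but silencing confined to the embryo's lineage would leave it untouched. The rice actin promoter normally works in roots, so I expect useful families. However, each is a separate insertion event, and could give all, some or no fluorescent seedlings. Looking at young roots is quick and nondestructive, whereas a dark competitor would corrupt her images.

I am confident that nearly all selected embryos will carry GFP, but I can promise no percentage of fluorescent seedlings for any family. Silencing outside the endosperm is a substantial, unproven risk. I will germinate the embryos from bright grains by family, score their roots against wild type at her imaging age, and supply only seedlings with clearly fluorescent roots.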